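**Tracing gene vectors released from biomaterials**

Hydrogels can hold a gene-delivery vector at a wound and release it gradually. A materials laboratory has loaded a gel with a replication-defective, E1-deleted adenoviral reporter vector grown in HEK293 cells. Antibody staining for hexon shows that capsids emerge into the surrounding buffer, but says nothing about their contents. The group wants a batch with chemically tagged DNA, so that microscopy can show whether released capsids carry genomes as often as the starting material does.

Tag the batch with 5-vinyl-2′-deoxyuridine (VdU), and detect it with acridine orange–6-methyl-tetrazine (AO-6MT). The familiar ethynyl-deoxycytidine (EdC) works in A549 cells but gives no useful viral labeling in HEK293 or HER911, so full capsids would probably look empty. Selective cellular kinases are a suspected but unproven cause. Neither opening capsids nor improving the click reaction can expose an absent label. The probe also matters, because intercalation makes AO-6MT react rapidly with VdU in DNA, which ordinary tetrazine dyes fail to reveal.

1. Test the producer cells on coverslips, giving VdU at concentrations up to 50 µM during hours 16 to 20 of infection. Include infected cells without VdU.
2. Fix for 15 minutes with 3% paraformaldehyde, quench for 10 minutes with 25 mM ammonium chloride, and permeabilize for 5 minutes with 0.5% Triton X-100.
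3. Immunostain viral DNA-binding protein (DBP) in red or far-red. Avoid GFP, which overlaps with acridine orange.
4. Add fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Look for signal in DBP compartments above the control without VdU. Dark compartments alongside a stained positive control suggest failed incorporation.
5. Label the batch with 50 µM VdU, or the lower dose chosen in the pilot, from hour 4 through harvest, because late-replicated DNA is preferentially packaged. Compare infectious yield with an unlabeled culture.
6. Purify the particles and load the gel. Attach starting and released particles to polylysine coverslips, then fix and quench them. Stain hexon in far-red and apply AO-6MT as above. No heat opening is needed.
7. Set the threshold with unlabeled particles handled identically, and divide click-positive hexon spots by all hexon spots.

Labeling may be incomplete, so a dark capsid is not necessarily empty. Interpret the released fraction relative to the fraction measured in the starting batch.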